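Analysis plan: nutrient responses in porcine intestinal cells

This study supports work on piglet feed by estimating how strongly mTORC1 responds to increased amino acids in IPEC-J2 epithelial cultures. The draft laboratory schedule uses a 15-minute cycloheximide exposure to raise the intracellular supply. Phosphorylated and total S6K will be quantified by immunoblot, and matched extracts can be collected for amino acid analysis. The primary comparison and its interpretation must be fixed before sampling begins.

Base the primary estimate on direct amino acid add-back, with no translation inhibitor present. Cycloheximide halts synthesis of NPRL2, through which, as part of GATOR1, starved cells restrain mTORC1. If porcine NPRL2 shares the approximately 15-minute half-life of the overexpressed, tagged human protein, the scheduled exposure would remove about half. The resulting signal could overstate the nutrient response.

For the primary analysis, cultures will spend 50 minutes without amino acids, in dialyzed serum where serum is required. A prewarmed, pH-neutral mixture containing glutamine will then restore the amino acid concentrations of normal medium, with serum and glucose unaltered. These cultures and mock-treated starved controls will be lysed 10 minutes later. The outcome will be the contrast between them in phospho-T389 relative to total S6K.

Any cycloheximide experiment will be secondary and will follow these steps.

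1. NPRL2 detection will be validated against depleted porcine cells. If no antibody is adequate, the endogenous gene will be tagged. NPRL3 will not serve as a proxy, because it remains stable.
2. Inhibitor and vehicle samples will be taken at 0, 5, 10, 15 and 30 minutes and assayed for NPRL2, intracellular amino acids and S6K phosphorylation.
3. The natural logarithm of loading-corrected NPRL2 will be regressed on time, with half-life calculated as −0.693/slope.
4. An amino acid interpretation will be considered only where both amino acids and phosphorylation increase ahead of NPRL2 loss. Otherwise, the outcome will be reported as a response to translation inhibition.

Even a qualifying interval will not exclude other labile inhibitors, such as REDD1. Neither rapamycin nor a second translation blocker will count as distinguishing the explanations.

No numerical adjustment for NPRL2 loss will be made. The half-life estimate rests on one cell line, turnover may differ within native GATOR1 or during starvation, and the link between depletion and activation is only correlational.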